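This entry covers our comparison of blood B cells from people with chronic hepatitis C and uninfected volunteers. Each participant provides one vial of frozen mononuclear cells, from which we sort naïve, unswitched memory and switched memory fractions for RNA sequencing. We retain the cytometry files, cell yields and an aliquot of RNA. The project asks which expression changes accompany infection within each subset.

1. **Sort conventionally with CD19, IgD, IgM, CD27 and CD38.** Collect IgD− CD27− cells separately, because they are mixed, though rich in memory cells. Record marker definitions, since subset names overlap.

2. **Obtain receptor sequences from every participant's fractions.** This is the essential check, and either targeted sequencing or reconstruction from RNA-seq will serve. Memory cells can stain as naïve, and a post-sort purity run merely repeats that staining. Estimates conflict, from a few percent in healthy fluorescence sorts to around three in ten with computational CITE-seq gates. The gap is unexplained, and neither figure may apply to our samples.

3. **Score isotype and mutation count for each sequence.** Naïve receptors should be IgM or IgD and essentially germline. Isotype alone overlooks unswitched memory, while a couple of mutations is insufficient evidence of it. Do not equate reads with cells, because plasmablasts are heavily overrepresented.

4. **Compare contamination between infected and uninfected participants.** An imbalance can imitate gene regulation. If you find one, run the model with and without each person's contamination estimate, or verify the findings in single cells.

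5. **Consider narrower gates only after demonstrating contamination.** They offer modest gains and have not been validated on a sorter. Plot CD20 against CD24, then CD21 against CD24, and draw polygons around the dense population, since a single threshold cannot select intermediate staining. Keep CD20-low/mid, CD24-low/mid, CD21-mid events for naïve cells. Keep CD24+, CD20-low/mid, CD21-high events for switched memory, and CD24+ events for unswitched memory.

6. **Pilot any new gate in both groups.** Many cells will be lost, including CD21-low populations that may matter in chronic infection.

7. **Repeat steps 2 to 4 after refinement.** Higher overall purity does not mean that the remaining contamination is independent of disease.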